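A tag brings its own bulk and charge, so being harmless in one pairing doesn't clear it for another. Today's reading had an example. A FLAG-tagged peptide that one enzyme closes into a ring can be left open by another, ProcM, possibly because FLAG is so charged. With the more neutral HA tag, the apparently useless enzyme works.

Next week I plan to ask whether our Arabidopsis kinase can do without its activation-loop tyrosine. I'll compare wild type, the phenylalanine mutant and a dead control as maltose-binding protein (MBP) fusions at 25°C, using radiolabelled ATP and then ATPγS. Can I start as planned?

I too am carrying one tag across a change of enzyme, though mine sits on the enzyme itself. MBP might prop up a shaky mutant, and I would wrongly declare the tyrosine dispensable.

A conservative loop mutant can work with MBP yet barely work with GST, while wild type accepts both. That is known for just one kinase, and unexplained, but my second detection method couldn't expose it. So I'll first make GST versions of all three proteins, plus tag-free portions, and measure initial rates at equal molarity. I'll write "tolerated" only if the mutant keeps its activity, relative to the matching wild type, in every format.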